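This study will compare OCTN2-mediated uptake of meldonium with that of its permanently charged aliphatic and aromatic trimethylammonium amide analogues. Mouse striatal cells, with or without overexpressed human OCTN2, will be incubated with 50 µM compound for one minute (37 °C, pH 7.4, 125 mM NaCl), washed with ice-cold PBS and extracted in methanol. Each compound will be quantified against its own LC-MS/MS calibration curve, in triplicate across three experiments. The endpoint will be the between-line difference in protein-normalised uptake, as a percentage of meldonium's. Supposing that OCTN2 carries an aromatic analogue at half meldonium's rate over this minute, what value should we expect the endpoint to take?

My first concern is how much of the extracted compound actually went through OCTN2. An aromatic cation could stick to membranes or plastic more than meldonium does and survive the cold wash. Its permanent charge should make passive entry slow over one minute, but surface binding could still inflate the raw signal.

The endpoint, though, is a difference between lines. Binding, diffusion and endogenous mouse transport should be similar in both and subtract out. To move the answer from 50% to 60%, background would have to differ between the lines by a tenth of meldonium's entire OCTN2-dependent uptake. With the same parental cells, protein normalisation and a good substrate as the reference, I see no reason to expect that. Binding to the extra transporter itself should be small too, since each molecule holds about one substrate but turns over many times a minute. A high shared background would mainly cost precision.

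I also wonder whether the compounds' different ionisation efficiencies could distort the ratio. Separate calibration curves handle that, leaving only unequal recovery or suppression by the cell extract. A spiked extract would check this, but nothing here suggests a large bias. Differences in affinity or saturation at 50 µM need no correction, because the supposed rate already applies to these conditions.

I would therefore expect an endpoint of about 50%. That describes relative OCTN2-mediated uptake at 50 µM over one minute, even if the analogue's raw cell-associated amount is higher than meldonium's.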